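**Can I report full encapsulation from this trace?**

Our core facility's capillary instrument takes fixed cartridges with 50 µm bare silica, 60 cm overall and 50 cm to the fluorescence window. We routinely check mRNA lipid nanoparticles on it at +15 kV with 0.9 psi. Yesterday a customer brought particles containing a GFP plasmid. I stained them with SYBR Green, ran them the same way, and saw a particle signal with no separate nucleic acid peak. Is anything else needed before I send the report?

**Best answer:** Yes, rerun them with a coated capillary and negative voltage. Your conditions separate loose mRNA, but loose plasmid comes through underneath the stained particles. A poorly loaded batch could give that same trace.

Suppressing electroosmotic flow and flipping the polarity lets the plasmid out first. The starting point for a 40 cm capillary is −10 kV and 0.6 psi. To preserve the field and pressure gradient in yours, multiply both by 1.5, giving **−15 kV and 0.9 psi toward the detector**.

1. Skip the NaOH and flush with a dynamic neutral coating for about 90 seconds, allowing for your longer cartridge.
2. Load 25 mM Tris (pH 8.0) with SYBR Green at 1:10,000.
3. Give the intact sample a tenth of its volume of 1:100 dye. Inject at 1 psi for 15 seconds.
4. Separate at the new settings, using 488 nm excitation and 520 nm emission. Scaling suggests plasmid at roughly 3–5 minutes and particles at 7–12.5. If they crowd together, adjust the voltage-to-pressure ratio.
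5. Add known amounts of plasmid to the sample. The first peak should rise in step.
6. Open another portion with propanol for ten minutes at room temperature before staining. Try 10–50%, and settle where the first peak stops gaining. Avoid Triton, whose micelles might interfere.
7. Read that peak in both portions against plasmid standards in matching matrices. After correcting for dilution, report percent free as 100 × intact result / disrupted result.

Don't substitute area percentages, since DNA inside particles is shielded and the free share would look too large.

Support for this approach is narrow, and my scaling is only a calculation, so test recovery, linearity and the detection limit on your cartridge. Tell the customer that "free" may include lipid-bound DNA outside particles. Keep your existing program for mRNA and for comparing particle profiles between batches.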